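Dear colleague,

Blank lanes for each purified histone might persuade you that an antibody recognises none of these DNA-packaging proteins. Yet one small antibody binds H2A and H2B only as a pair. It detects them when they are loaded together, probably because they reassemble on the membrane. Testing pieces separately can exclude the right answer whenever the working unit is larger.

This brings me to your plan.

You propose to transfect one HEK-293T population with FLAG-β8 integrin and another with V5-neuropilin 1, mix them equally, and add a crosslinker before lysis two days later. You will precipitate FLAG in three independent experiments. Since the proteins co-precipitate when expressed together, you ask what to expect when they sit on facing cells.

You too are assuming that a single piece makes a complete binding surface, and if it doesn't, real recognition disappears. The neighbour's neuropilin stands where the antibody stood, your integrin is the lone histone, and the absent companion is more neuropilin. I expect three blanks, tempting you to conclude that association occurs only within a cell. A crosslinker might trap a fleeting contact, but it cannot supply the missing companion.

Loading things together won't help as it does with histones, because the companion must be in a particular membrane. For this pair, β8 recovers detectable neuropilin from neighbours only when its own cell also receives neuropilin, though the evidence is just qualitative.

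Please add a mix in which the bait cells express integrin and Myc-neuropilin, with V5-neuropilin confined to the other population. Probe for V5, since only that must have come from another cell. Believe the band if it exceeds those from empty-vector neighbours and separately prepared, pooled lysates, and vanishes when you omit the bait.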